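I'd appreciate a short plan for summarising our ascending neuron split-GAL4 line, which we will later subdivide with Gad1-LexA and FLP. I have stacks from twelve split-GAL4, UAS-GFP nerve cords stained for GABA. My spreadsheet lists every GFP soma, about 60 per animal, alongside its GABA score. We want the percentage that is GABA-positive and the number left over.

Ordinary division and subtraction will work. They become unreliable when an intersection count from one genotype is compared with a parent count from another, because the intersection may label outside cells. Your GABA scores belong to the parent GFP cells themselves, so membership is assured. For each cord, divide the double-positive count by the GFP total, and subtract it from that total for the remainder. Report the mean and spread across the twelve animals, calling the remaining cells GABA-negative.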